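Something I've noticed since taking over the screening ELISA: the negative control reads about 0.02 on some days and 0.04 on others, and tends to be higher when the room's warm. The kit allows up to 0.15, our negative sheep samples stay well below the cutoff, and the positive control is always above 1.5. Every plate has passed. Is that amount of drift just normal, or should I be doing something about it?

That's normal, and you don't need to change anything. A shift of 0.02 is tiny against a limit of 0.15, and your positive control and sheep samples show that the assay is separating well. The enzyme reaction runs faster in a warm room, so slightly higher background is expected.

Just keep within the kit's temperature range, time the substrate step consistently and log the control values as usual. I'd only look further if the negative climbed steadily over several runs regardless of temperature, in which case check the washer and substrate first.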